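In nearly three molar potassium chloride, an actin-like protein from a salt-loving microbe forms polymers that collect in a centrifuge pellet. Light scattering can miss them entirely, probably because the filaments must also gather into bundles to be seen.

BioID, which detects neighbouring proteins by enzymatically attaching biotin to them, has its own blind spot. A protein may be adjacent yet barely labelled, possibly for want of exposed lysines. Each method carries an unstated condition, and reports nothing when that condition goes unmet.

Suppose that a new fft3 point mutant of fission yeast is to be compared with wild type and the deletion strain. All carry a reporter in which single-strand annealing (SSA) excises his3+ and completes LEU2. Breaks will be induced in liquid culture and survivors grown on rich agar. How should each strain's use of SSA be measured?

A selectable marker brings an unstated condition as well, so its negatives may conceal positives. Rebuilding LEU2 matches assembly or adjacency, while growing without leucine matches bundling or accepting biotin. Plates alone could make a mutant appear to have abandoned SSA for end joining.

In the deletion strain, His− Leu− colonies can possess the SSA product, and the point mutant should be suspected too. With the cause unknown, no adjustment to the plates can be trusted to cure this. Sort colonies on replicas, then sequence the junctions of at least 10–20 double negatives per strain, recovered from the rich agar, before naming their pathway. To detect slow SSA, quantify product by qPCR over time, relative to each strain's 24-hour value, and compare it with cutting.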